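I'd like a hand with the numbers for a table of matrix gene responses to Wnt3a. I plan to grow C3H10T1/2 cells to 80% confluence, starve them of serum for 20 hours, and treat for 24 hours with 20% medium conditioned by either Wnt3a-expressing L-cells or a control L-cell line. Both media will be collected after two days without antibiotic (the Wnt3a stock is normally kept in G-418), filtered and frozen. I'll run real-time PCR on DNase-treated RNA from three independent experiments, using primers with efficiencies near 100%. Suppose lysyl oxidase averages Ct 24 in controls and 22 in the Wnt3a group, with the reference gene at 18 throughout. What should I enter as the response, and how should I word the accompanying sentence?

Subtracting the reference gives a ΔCt of 6 in controls and 4 in treated cells, so ΔΔCt is −2. With efficiencies near 100%, each cycle represents a doubling, making this a fourfold increase.

G-418 could confound the comparison if it reached only the Wnt3a group at an active concentration. However, you are collecting both media without it, and any residue will be diluted at the medium change and another fivefold on use, so it is not a credible explanation. Serum starvation and exposure to L-cell medium are shared by both groups.

Calculate ΔΔCt separately for each experiment, do the statistics on that scale, and convert the mean and its confidence limits to fold changes.

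Enter **4.0-fold**, with the control set to 1.0 and your interval alongside, and write: "Treatment of serum-starved C3H10T1/2 cells with Wnt3a-conditioned medium for 24 hours increased lysyl oxidase mRNA 4.0-fold relative to control-conditioned medium, after normalization to the reference gene (three independent experiments)."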